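Empty-looking wells after a week of atovaquone seem to say that every Toxoplasma parasite has died. Yet parasites with impaired mitochondrial DNA repair can be alive and growing slowly, and the clear patches used to count them appear by about day twelve.

Prion-infected brain slices from normal mice can look equally uneventful. On a schedule adapted from slices that overproduce prion protein, their neurons seem unharmed, because the loss comes weeks later. Both observations end before the slower case has had its turn.

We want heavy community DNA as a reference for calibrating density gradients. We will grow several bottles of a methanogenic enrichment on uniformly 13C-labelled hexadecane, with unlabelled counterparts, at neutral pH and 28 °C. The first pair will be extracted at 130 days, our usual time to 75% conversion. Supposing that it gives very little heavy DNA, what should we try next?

Start by asking where the deadline came from, since a borrowed one can disguise delay as failure.

| Part | Parasites | Slices | Enrichment |
|---|---|---|---|
| Source of schedule | Ordinary growth | Overproducing tissue | Unlabelled cultures |
| Slower case | Treated mutant | Normal tissue | Possibly labelled cultures |
| Hasty verdict | Dead | Undamaged | Unable to use the substrate |

Discarding the remaining bottles could waste a working culture. Sparse evidence shows that fully labelled hexadecane can postpone methanogenic degradation by many weeks, despite the small kinetic isotope effect. The table suggests no mechanism, and none is known.

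Measure methane next. A delay should show as lower conversion in labelled bottles, followed by a rise. Keep them for up to about 260 days, and harvest each treatment at 75%. If repeated measurements are impossible, take further labelled bottles near days 180 and 220 and a control near day 150, then match them by conversion at harvest.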